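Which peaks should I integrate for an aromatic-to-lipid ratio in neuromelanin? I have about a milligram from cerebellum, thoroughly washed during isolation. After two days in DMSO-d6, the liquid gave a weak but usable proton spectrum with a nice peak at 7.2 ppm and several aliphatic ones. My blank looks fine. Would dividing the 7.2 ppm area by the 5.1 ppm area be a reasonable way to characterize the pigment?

That ratio would mislead you, because the 7.2 ppm peak typically disappears after two or three extractions. Roughly a twentieth of the pigment dissolves, which magnifies impurities that arrive with the solid and never enter your blank.

Keep the pellet and re-extract it two or three times, stirring very slowly for 48 hours in 0.7 mL of fresh DMSO-d6. Skip sonication. Collect about 8,000 water-suppressed scans each round, then add DOSY. Assign only lasting peaks, and question any that diffuse faster than dolichol at 5.1 ppm. The survivors mainly represent lipids and cannot measure melanin content.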